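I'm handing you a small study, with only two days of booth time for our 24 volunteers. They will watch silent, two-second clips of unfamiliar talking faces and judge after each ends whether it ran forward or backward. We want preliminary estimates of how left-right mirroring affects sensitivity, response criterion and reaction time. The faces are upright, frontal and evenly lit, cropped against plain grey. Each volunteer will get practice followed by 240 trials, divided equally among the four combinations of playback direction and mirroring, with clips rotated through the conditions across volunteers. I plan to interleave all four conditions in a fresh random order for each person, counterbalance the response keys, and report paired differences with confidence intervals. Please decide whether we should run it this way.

Let's start with whether 240 trials can tell us anything. Each person gives 60 forward and 60 backward trials per orientation, so at moderate accuracy their mirroring difference in d-prime has a standard error of about 0.35. Across 24 people, that means a confidence interval of roughly plus or minus 0.15, somewhat wider if people truly differ, which is useful for a preliminary estimate. At five seconds a trial, sessions take about half an hour with practice, so twelve booth hours will cover everyone.

Could mirroring give away the answer? Side lighting, a turned head or background lettering might make flipped clips look odd, and people might call anything odd backward. But your faces are frontal and evenly lit against grey, and nobody knows their usual orientation. Mirroring is also fully crossed with direction, and rotating the clips stops an especially revealing blink or jaw movement from favouring one condition.

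Interleaving deserves more thought, because people tend to hold one decision rule across mixed trials, which could shrink a criterion difference. Would blocking be better? Volunteers probably couldn't tell which block was mirrored, so they would have little reason to adopt a second rule, and we would let fatigue and drift into the comparison. With mixed trials, if mirroring makes movement look more backward, that still shows up as a shift in measured criterion. That is the effect you want.

Then there is reaction time. People may decide during the clip and wait, so latency after it ends could miss a difference in early processing. Still, the wait is identical across conditions, and allowing early responses would let viewing time vary, muddying sensitivity. Your measure remains a fair comparison of how quickly people answer after equal exposure, and counterbalanced keys take care of hand preference.

The mirroring effect may well be small, but a reasonably tight interval around zero would be informative too. I'm confident that none of these worries justifies a change, so run it as you have planned.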